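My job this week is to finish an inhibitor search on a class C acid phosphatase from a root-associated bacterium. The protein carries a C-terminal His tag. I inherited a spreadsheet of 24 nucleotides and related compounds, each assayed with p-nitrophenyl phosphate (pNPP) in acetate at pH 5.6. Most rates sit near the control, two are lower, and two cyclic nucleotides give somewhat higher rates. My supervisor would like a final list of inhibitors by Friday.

The two raised rates catch my eye, especially as every measurement comes from one acidic buffer. Stimulation suggests an interaction, and a ligand that stimulates near the optimum can inhibit at pH 8. The apparently inactive compounds could be hiding inhibition too, so all 24 need retesting.

I will prepare 50 mM acetate at pH 5.6 and Tris at pH 8, each with 100 mM NaCl, 1 mM MgCl₂ and 0.01% Triton X-100. If my supervisor has another working pH in mind, that becomes a third condition. Starting from 15 nM enzyme and 1 mM pNPP, I will find a linear window in each. Sluggish turnover just means using more time or protein.

Every compound goes into every buffer at 100 µM, plus 1 mM for likely weak binders where solubility allows. Since nitrophenol's colour varies with pH, timed 60 µL samples go into 100 µL of 3 M NaOH before I read them at 405 nm. I will subtract enzyme-free blanks and express rates as fractions of vehicle in the same buffer.

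Those columns stay separate. Repeatable inhibition beyond control scatter in any column puts a compound on the list, with its pH attached. Only compounds that inhibit nowhere come off.

The stimulators also need dose series across pH. A tag can change both oligomeric state and ligand response, so I will assay untagged protein and compare the constructs by size-exclusion chromatography.

For hits, I will vary substrate S and inhibitor I at the inhibitory pH and weigh v = Vmax·S/[Km(1 + I/Ki) + S] against alternative models. I need Km at each pH, because its movement alone changes percentage inhibition, and a second buffer to exclude buffer effects. Later work will favour the inhibitory pH.

I should not promise a reversal. The precedent is slim and unexplained, and these plates will be my check.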